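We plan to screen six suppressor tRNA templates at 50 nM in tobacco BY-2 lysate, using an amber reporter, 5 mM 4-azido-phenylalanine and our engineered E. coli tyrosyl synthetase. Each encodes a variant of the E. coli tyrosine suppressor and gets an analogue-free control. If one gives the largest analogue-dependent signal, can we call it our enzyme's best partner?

Your screen runs in a crude mixture that could duplicate your enzyme's job, and a readout cannot distinguish two providers of one service. Bacterial iron assays suffer from this when a protein digest in the medium delivers iron, supporting growth whether or not the test carrier works.

Your lysate could similarly support fluorescence, inflating the enzyme's apparent contribution. The winner might simply be the tRNA that tobacco handles best.

In BY-2, this analogue drives suppression without added synthetase, probably through host charging, and strongly enough to screen templates. Give every template its own reaction lacking only the synthetase. After blank subtraction, report complete minus synthetase-free fluorescence, divided by an amber-free reference. Claim that your enzyme works with a variant only where that gain is reproducibly positive.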